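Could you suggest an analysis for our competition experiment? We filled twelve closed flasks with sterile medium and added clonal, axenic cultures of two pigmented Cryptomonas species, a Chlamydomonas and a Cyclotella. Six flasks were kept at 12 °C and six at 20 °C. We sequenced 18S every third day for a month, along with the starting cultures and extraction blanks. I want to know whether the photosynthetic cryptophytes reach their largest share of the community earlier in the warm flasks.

You can select the Cryptomonas reads by taxonomy and use them as your curve.

That approach can fail in natural freshwater samples, where cryptophytes without visible chloroplasts appear to be classified with photosynthetic genera and remain after CRY1 and Goniomonas are removed. There, the curve has to come from cells scored for plastids. Your flasks, however, began with sterile medium and known pigmented clones, so they have no source of those hidden cells.

1. Trim primers, filter by quality, infer sequence variants and remove chimeras, using the same settings throughout.
2. Match the variants to your starting cultures. A clone can carry more than one 18S variant, so combine those belonging to the same strain.
3. Inspect the blanks and any unmatched variants for contamination, and drop libraries with too few reads to give a stable proportion.
4. For each sample, divide the summed reads of the two Cryptomonas strains by the reads of all four algae. Keep the individual strain shares too, in case they respond differently.
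5. Plot that share against time for every flask and record the day of its maximum. Flag any flask still rising on the last day, since its peak has not been observed.
6. Compare peak days between temperatures with a permutation test, treating the flask as the replicate. Report the difference with an interval, remembering that shifts shorter than three days will be poorly resolved.

Label the result as relative 18S abundance. Species differ in gene copies per cell, so read shares are not cell shares, and a share can fall simply because a competitor grows faster. With those ordinary qualifications, the reads answer your question, and you do not need to add plastid scoring.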